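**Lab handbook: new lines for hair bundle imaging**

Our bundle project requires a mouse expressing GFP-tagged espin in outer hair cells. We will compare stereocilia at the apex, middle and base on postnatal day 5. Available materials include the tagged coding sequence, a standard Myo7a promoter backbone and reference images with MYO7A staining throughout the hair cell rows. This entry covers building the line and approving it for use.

1. **Replace the Myo7a promoter.** It reproduces the canonical isoform's distribution, giving strong inner hair cell expression but outer hair cell expression that dwindles from weak apically to practically nothing basally. Our reference images look uniform because the antibody also detects other isoforms, probably including one from a downstream start.

2. **Assemble CAG, loxP-stop-loxP, GFP-espin and polyA, in that order.** After recombination, expression no longer depends on which Myo7a start a cell uses. Adding insulators to the old backbone or screening more founders is unlikely to achieve this, since the gradient belongs to the isoform itself.

3. **Cross to Atoh1-Cre or Gfi1-Cre.** Both act early. Myo15-Cre begins around day 4, leaving little time before imaging.

4. **Image all three turns on day 5 without changing settings.** These drivers are conventional choices, and coverage needs confirming in our line.

5. **Record percent positive and GFP divided by MYO6 for each hair cell type.** MYO6 provides a steady reference between turns.

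6. **Approve only lines with usable outer hair cell signal in every turn.** Bright inner hair cells cannot establish that.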